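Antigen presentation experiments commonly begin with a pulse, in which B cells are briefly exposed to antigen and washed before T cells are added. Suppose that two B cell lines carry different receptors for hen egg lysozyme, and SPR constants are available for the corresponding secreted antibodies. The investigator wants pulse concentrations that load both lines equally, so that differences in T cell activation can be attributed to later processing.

Read the doses from binding curves made on the lines themselves. A clone that looks weaker by SPR can hold more monomeric antigen as a membrane receptor, even at identical expression. How often this happens is unknown.

Match surface immunoglobulin using a Fab stain, titrate singly labeled lysozyme to saturation, and wash exactly as for the pulse. Divide background-corrected signals by their plateau and choose concentrations giving equal occupancy. Also follow signal loss in excess unlabeled lysozyme, since equally loaded lines may shed antigen at different rates before internalizing it.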